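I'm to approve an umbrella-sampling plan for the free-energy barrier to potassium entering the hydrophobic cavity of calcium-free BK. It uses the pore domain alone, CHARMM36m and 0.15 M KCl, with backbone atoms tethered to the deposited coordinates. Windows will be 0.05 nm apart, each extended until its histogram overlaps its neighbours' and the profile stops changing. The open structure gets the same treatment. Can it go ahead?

Window coverage would be the standard complaint, but the spacing and stopping rule take care of that. What bothers me is that the surroundings are frozen along the whole path. A free-energy profile includes only the configurations that the system may visit, so it can converge beautifully while omitting those that create the barrier.

In this pore the obstacle is a dewetted cavity, which forms when the inner helices edge inward and reorient their hydrophobic side chains. Tethered, they'll leave the ion comfortably hydrated. We'd underestimate the barrier and conclude that the cavity is no gate.

I won't approve it yet, because holding the backbone makes a non-conducting pore look passable. I'll ask for 50 ns of restrained filling, then at least 200 ns with the protein entirely free and no voltage, until water counts and cross-pore Cα distances flatten. After checking that the tetramer is intact and lipids have stayed out, we'll seed the windows from relaxed frames and leave the protein tethers off, for both structures. Any profile for the deposited conformation will be reported separately.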